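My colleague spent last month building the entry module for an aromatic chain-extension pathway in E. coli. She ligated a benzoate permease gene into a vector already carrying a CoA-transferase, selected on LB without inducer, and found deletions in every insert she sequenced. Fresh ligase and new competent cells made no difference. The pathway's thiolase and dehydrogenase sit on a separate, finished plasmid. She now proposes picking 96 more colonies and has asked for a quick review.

She should add the thiolase and dehydrogenase to the transferase vector first, and insert the permease afterward. Their copies on the finished plasmid can stay.

Her approach treats an uninduced, unfed module as harmless. However, basal expression and benzoate-like traces in yeast extract may be enough to lock the cell's limited CoA into benzoyl-CoA. Correct clones would then fail to grow, and further picking would mostly find more deletions. The downstream enzymes lead to thioesters that hydrolyze more easily, returning CoA. They need little activity to keep up, so the longer plasmid is the better bet.

She should check that no other intermediate recreates the dead end. Once she has clones, she should assay thioester formation and compare benzoate sensitivity against a permease-free strain at several concentrations, both induced and uninduced. This guards against survivors that have simply lost a function.

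Support for the fix is qualitative, and the CoA explanation remains unmeasured. Better recovery of her original design on defined medium than on LB would strengthen it.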